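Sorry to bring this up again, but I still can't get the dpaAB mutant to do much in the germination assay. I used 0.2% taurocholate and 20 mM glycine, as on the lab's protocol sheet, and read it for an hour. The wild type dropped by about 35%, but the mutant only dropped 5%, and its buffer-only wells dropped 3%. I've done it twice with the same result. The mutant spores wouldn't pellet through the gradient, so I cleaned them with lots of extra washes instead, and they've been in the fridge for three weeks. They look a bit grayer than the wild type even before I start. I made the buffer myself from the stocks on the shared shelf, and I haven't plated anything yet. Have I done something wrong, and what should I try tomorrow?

I doubt you've done anything wrong. Mutants in dpaAB lack calcium dipicolinate (DPA), whose release gives much of the OD drop and stimulates neighboring spores. They give less signal and need roughly fourfold more glycine, so 20 mM may do nothing. Missing DPA also explains their grayness and failure to pellet.

Tomorrow, try 50 mM glycine (expect only a 10 to 15% drop), and 1% taurocholate with 10 mM glycine. Confirm by blotting for SleC cleavage at 0, 20 and 60 minutes, with and without 1 mM CaCl2 (in phosphate-free buffer). If only the calcium samples respond, check your stocks for EGTA or EDTA, since germination seems to need trace calcium.

Also plate equal microscope counts of both strains on BHIS with 0.1% taurocholate. Skip heat treatment, since the mutant is heat sensitive. Similar colony counts mean it can germinate. If counts are low, suspect storage, as these spores are less stable. Make a fresh prep, use a lighter gradient and assay within a few days.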